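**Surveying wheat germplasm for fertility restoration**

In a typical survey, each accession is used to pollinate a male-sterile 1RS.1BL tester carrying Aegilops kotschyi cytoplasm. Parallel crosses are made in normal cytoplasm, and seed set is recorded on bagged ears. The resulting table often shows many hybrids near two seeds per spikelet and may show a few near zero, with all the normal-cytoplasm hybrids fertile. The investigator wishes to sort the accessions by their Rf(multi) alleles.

Every value in this table comes from an F1, in which the accession supplied half of the whole nuclear genome. A low score therefore cannot be assigned to its 1BS arm alone. Nor can the fertile parallel crosses make that assignment, since they show only that the failure depends on cytoplasm. An arm that seems inactive in the F1 can give ordinary restoration in the first backcross with no change in dose, so sorting now risks undercounting restorers.

Use each low-scoring F1 as the female in a cross with the 1RS.1BL maintainer. Identify the 1B + 1RS.1BL progeny by banding or markers, and measure seeds per spikelet on their bagged ears. Include the tester, normal-cytoplasm controls and a known single-dose restorer in the planting. Most often, expect a return to the single-dose level of roughly two seeds per spikelet, which marks the allele as functional.

This expectation rests on little replication, and the mechanism is unknown, so check each accession individually. Reserve the nonrestoring class for those that stay sterile through later backcrosses and with a second tester.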